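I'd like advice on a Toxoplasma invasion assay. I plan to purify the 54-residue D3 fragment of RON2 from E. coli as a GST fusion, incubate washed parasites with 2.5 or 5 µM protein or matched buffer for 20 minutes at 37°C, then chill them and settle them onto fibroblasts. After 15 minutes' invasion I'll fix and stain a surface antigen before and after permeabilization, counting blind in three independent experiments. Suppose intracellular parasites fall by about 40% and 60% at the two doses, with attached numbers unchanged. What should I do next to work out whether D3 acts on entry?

Let's start with what the stain needs. It was built for intact tachyzoites on adherent cells, and relies on the host membrane hiding internal parasites while external ones keep an accessible surface antigen. We have that material. D3 binds AMA1, so it shouldn't mask an abundant antigen such as SAG1, and masking would make external parasites look internal anyway, understating inhibition.

Next we have the protein preparation. Buffer doesn't control for GST or bacterial contaminants, and both would rise with dose. Could they cost us 60% of invasion? We have at most about 0.16 mg/ml of fusion, and GST is a soluble protein with no expected affinity for the invasion machinery. Endotoxin is unlikely to block parasite-driven entry this quickly, and general damage would probably reduce attachment too. Meanwhile, D3 has a direct route to this result, since it can occupy AMA1 and compete with the RON2 that the parasite places in the host membrane. An artefact is the weaker explanation, and one control will test it.

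We should also ask whether unchanged attachment fits, since blocked parasites might be expected to pile up outside. They can also detach and wash away, so flat external counts are compatible with failed entry.

Our likeliest reading is therefore that D3 inhibits entry after attachment. Next, we repeat both doses alongside equimolar GST purified identically, keeping the proteins present during invasion. We expect GST to match buffer while the fusion still inhibits. We can then tie the effect to D3 with a tag-free, disulfide-closed peptide against a scrambled version. To locate the step, we measure attachment alone with cytochalasin D-treated parasites, and stain RON4 after a short invasion pulse without the drug. We expect normal attachment but fewer productive moving junctions.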